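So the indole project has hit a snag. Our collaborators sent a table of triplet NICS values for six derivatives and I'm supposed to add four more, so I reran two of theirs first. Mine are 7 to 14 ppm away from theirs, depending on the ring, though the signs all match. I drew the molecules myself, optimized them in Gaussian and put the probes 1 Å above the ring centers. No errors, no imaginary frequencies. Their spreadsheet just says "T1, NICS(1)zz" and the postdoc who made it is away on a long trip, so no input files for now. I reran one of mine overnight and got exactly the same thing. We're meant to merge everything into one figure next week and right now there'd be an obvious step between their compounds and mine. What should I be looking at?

My best bet is that you and the postdoc used different geometries. "T1" could mean the relaxed triplet or a triplet calculated at the ground-state geometry, and NICS is sensitive enough to bond lengths to give ring-dependent gaps like yours. Take one shared compound and run the triplet NMR on both its S0 and T1 geometries, checking which multiplicity your own optimization used. Your identical rerun only shows that the input is reproducible.

Next comes the functional. Paratropic triplet values depend strongly on exact exchange, so try B3LYP, CAM-B3LYP and M06-2X on both geometries with 6-311+G(d,p). Basis set and solvent usually matter less. The group's earlier papers or the postdoc's thesis may give their usual recipe, and their PI may be able to retrieve an output from the cluster. Even coordinates or S0 values would help.

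Then check the axes. Gaussian reorients molecules, and ZZ is only right if the ring normal lies along z, which substituents can spoil. Look at the standard orientation in your output, and if it's tilted, put the ring in the xy plane and use NoSymm. For puckered rings or out-of-plane substituents, probe both faces and match the conformer if you can.

Finally, you may have reached different triplets, since indoles have close-lying states. Run Stable=Opt, confirm that S squared is near 2, and check that the spin density sits on the indole rather than a substituent. If a lower solution appears, reoptimize from it.

Accept a recipe only if it reproduces both rings in both compounds to within a ppm or two. Meanwhile, I'd queue all ten compounds with one documented protocol, which is only four more than you'd already planned. If nothing matches within a couple of days, use that set for the figure and tell your collaborators why. Don't apply an offset, because the gap varies by ring and you could distort the substituent trend.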